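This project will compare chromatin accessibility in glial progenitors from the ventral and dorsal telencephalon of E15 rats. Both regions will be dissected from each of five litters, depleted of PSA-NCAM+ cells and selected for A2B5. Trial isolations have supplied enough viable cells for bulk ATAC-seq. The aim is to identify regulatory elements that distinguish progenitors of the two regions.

Libraries will be prepared only after selective culture. Roughly four-fifths of the fresh dorsal isolate is expected to consist of postmitotic neurons, which are also A2B5+/PSA-NCAM− and would pass any repeat sort. The ventral proportion may differ, so immediate processing could mistake differences in neuron content for regional regulation.

1. We will stain an aliquot of every isolate for βIII-tubulin, because the supporting evidence is sparse and contamination must be measured for each region. Progenitor yield will be estimated as total cells multiplied by the negative fraction.
2. Cells will be maintained at 37°C on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Serum is excluded because it induces astrocytes. PDGF-AA will not replace bFGF, because neurons would persist while progenitors vanished.
3. Cultures will undergo two passages in about seven days, with unattached cells discarded. This is the decisive step, since neurons adhere less firmly and survive poorly in this medium.
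4. Sister cultures must show no βIII-tubulin+ cells among 300, giving a 95% upper bound of about 1%. If another passage is needed, all samples will receive it.
5. We will confirm that cells express A2B5, nestin and Sox2, and check for absence of Olig2, PDGFRα, NG2, O4, CD44 and GFAP.
6. Because markers cannot exclude stem cells, parallel cultures will be differentiated for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.
7. Samples will be rinsed and harvested at matched culture age. Peak counts will be modeled by region, with litter as a blocking factor.

Findings will be reported for culture-expanded progenitors, whose chromatin may differ from that in vivo. Fresh and cultured samples will not be contrasted, since that would confound culture effects with neuron removal.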